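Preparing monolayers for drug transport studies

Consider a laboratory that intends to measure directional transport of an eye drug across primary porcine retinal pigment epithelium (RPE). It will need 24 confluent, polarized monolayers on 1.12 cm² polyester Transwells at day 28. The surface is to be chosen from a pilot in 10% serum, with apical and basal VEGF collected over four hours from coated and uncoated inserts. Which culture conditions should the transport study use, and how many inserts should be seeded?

Both answers depend on keeping suitable coatings in contention. In such a pilot, day-28 VEGF shows little directional preference on laminin and an apical preference on poly-D-lysine, even though bestrophin-1 (BEST1) occupies its normal basolateral position on each. Why the two readouts disagree remains unresolved. Uncoated membranes give the expected basal preference more frequently, so selection by VEGF alone could commit the whole transport study to bare inserts without regard to the barrier it depends on.

Assess the pilot as follows.

1. Record transepithelial resistance and cell morphology for every surface.
2. Multiply VEGF concentrations by compartment volumes, and treat the resulting ratio as a description of secretion.
3. Immunostain 10 µm cryosections for BEST1 and acquire images at 63×.
4. Compute (basolateral intensity/area) ÷ (apical intensity/area). Surfaces scoring above one show basolateral enrichment and remain candidates, even with flat or reversed VEGF.
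5. Report both ratios, and weigh resistance and morphology among the candidates. The BEST1 index has not been shown to rank coatings better than VEGF does.

The default for the main study is laminin, applied at 20 µg/mL and 100 µL/cm², or 112 µL per insert. Cells are seeded in 10% serum and moved to 5% after three days. This raises day-28 resistance approximately threefold over laminin maintained in 10%, a useful gain when leakage between cells could obscure transport. Basolateral BEST1 cannot be taken for granted in 5% serum, so some of these monolayers must also be sectioned.

Finally, allow for about a fifth of cultures failing to reach confluence. Twenty-four for transport and four for staining make 28, and 28 ÷ 0.8 = 35. Seed at least 35 laminin-coated inserts, and begin dosing once resistance, morphology and BEST1 are satisfactory.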